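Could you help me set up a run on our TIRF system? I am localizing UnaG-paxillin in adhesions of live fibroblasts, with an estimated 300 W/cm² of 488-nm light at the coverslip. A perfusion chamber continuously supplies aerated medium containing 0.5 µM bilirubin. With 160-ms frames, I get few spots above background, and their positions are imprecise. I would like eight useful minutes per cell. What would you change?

Replace the aerated supply with an oxygen-scavenging bath. The photochemistry is the same in TIRF: oxygen speeds the destruction of bound bilirubin, so your molecules emit for only a small part of each frame. Scavenging extends emission roughly fivefold, and blinking persists because UnaG takes up new bilirubin.

1. Make phenol-red-free, high-glucose DMEM with 2% w/v glucose and 75 mM HEPES, pH 8, to absorb the acid that the enzyme generates.
2. At the microscope, add glucose oxidase to 560 µg/mL, catalase to 400 µg/mL and bilirubin to 0.5 µM. Fill the chamber generously and stop perfusing.
3. Keep your frame time, which now roughly matches an event. Confirm that photon counts rise relative to aerated medium.
4. If spots overlap, reduce bilirubin toward 0.3 µM. Letting air back in would sacrifice photons.
5. Resume growth medium after imaging.

This mixture also guards against light damage, but that evidence comes from epi-illuminated Cos7 cells. Validate your fibroblasts by following intracellular traffic, morphology and viability for several hours, both with and without illumination.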